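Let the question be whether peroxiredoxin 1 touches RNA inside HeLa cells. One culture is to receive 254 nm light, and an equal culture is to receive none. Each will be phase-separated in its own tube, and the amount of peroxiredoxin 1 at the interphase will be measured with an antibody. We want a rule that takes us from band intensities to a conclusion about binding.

Begin with what each tube holds. The irradiated interphase contains an amount B of the protein attached to RNA and an amount F that is free. The unirradiated interphase contains only free protein, F₀. The enrichment in total protein is therefore

E = (B + F)/F₀.

To infer B > 0 from E > 1, we must assume that F is no greater than F₀. That assumption fails in these cells, where some protein rises with UV while bearing no detectable RNA. Complexes probably bring free protein with them, although this is unproven and loss of RNA during handling could contribute. Under either explanation, E cannot separate B from F.

We therefore need two measurements that share the same F, which means splitting one irradiated preparation. Attached RNA slows migration, so an undigested aliquot shows approximately F at the protein's normal mass. A digested aliquot shows approximately B + F there. Subtraction gives

B ≈ normal-mass band with RNase − normal-mass band without RNase.

F cancels, whatever its source, and so the result says nothing about that source.

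A difference is hard to see against a large F. Hence we first precipitate with lithium chloride, which retains less free protein than methanol. Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform, and add an upper layer of four parts 3.75 M lithium chloride in 50% isopropanol. Invert slowly and pause for one minute, repeating at least four times, since rapid mixing sacrifices up to half the RNA. Vortex, centrifuge for five minutes at 14,000 × g, and wash with 95% methanol. Deplete DNA and repeat the precipitation.

Ahead of any protease treatment, incubate two equal aliquots for two hours at 37 °C, one with RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL). Blot them next to input and unirradiated material.

The reasoning supplies three checks. Nucleolin, a binder, must gain intensity, β-tubulin must not, and unirradiated material must show no gain. Troubleshoot if any check fails.

The rule follows. A clear gain for peroxiredoxin 1 is reported as binding. No gain may simply mean that B is too small to see, so we leave the protein unproven and turn to an independent in-cell assay.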